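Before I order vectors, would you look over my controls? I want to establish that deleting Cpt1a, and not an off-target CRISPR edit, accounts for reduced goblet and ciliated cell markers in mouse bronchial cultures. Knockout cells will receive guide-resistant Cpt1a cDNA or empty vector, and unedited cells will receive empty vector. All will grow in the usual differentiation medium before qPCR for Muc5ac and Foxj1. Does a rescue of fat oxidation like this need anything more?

Split each knockout preparation between the cDNA and the empty vector, and carry both through differentiation side by side. They will share any off-target edits, so recovery with the cDNA points to loss of Cpt1a as the cause.

Extra controls become necessary when the rescuing agent is acetate or citrate. At 5 mM, either can depress the very transcripts you are measuring, so a failure to recover can mislead. Because labs disagree on the response, anyone using those supplements should first try them alone on their own cultures. Your cells get the gene back in their usual medium, so that concern does not arise, and empty vector already accounts for the delivery procedure.

Keep vector dose and selection the same across groups, and confirm that CPT1A protein returns. Use at least three independent preparations, harvest them at the same stage, and normalise Muc5ac and Foxj1 to stable reference genes. Analyse the paired differences, using the unedited cells to judge how complete the recovery is.

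Order the vectors and run the design as it stands.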